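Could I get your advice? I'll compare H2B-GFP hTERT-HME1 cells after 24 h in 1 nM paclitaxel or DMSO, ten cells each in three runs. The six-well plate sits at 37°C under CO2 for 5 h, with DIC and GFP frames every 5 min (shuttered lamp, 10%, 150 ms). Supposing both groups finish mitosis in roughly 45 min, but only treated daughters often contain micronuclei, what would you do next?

I'd next find out how the chromosomes are being missegregated, because that result would suggest 1 nM paclitaxel causes division errors without an appreciable mitotic delay.

Could the lamp be contributing? About 60 frames at 150 ms comes to only nine seconds of attenuated excitation over five hours. Light damage tends to prolong or block mitosis, yet your DMSO cells get the same exposure, finish in a reasonable time and rarely make micronuclei. I'd keep those settings.

So I'd go back through the movies and trace each micronucleus to its origin, scoring unaligned chromosomes at anaphase onset, laggards, bridges and multipolar divisions. Then I'd fix parallel cultures at 24 h and stain for α-tubulin, γ-tubulin, centromeres and DNA, scoring a few hundred divisions and daughters blind. Mostly centromere-positive micronuclei would indicate whole chromosomes left behind. Laggards stretched between both poles would point to merotelic attachments, which can satisfy the spindle checkpoint and so would fit the normal timing. Extra poles would suggest how those faulty attachments arose.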